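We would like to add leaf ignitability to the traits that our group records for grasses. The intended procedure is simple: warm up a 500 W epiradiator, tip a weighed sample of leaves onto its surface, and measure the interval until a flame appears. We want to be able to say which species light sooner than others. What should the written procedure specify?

The words that stand out are "onto its surface". Grass leaves that touch the disc of a 500 W epiradiator light at once, and so there is no interval by which to order species. Don't count on a lower power setting or thicker leaves to bring one back.

Specify a support that is known to work: wire mesh of 2-mm gauge opening, held 1 cm clear of the disc. Require a thermocouple reading of 370–400 °C there before loading, and a vertical airflow of 0.1 m/s. Each sample should be 0.2 g of leaf in 2-cm lengths, because less may not light. Define the delay as the number of video frames from placement to first flame, filmed at 25 per second. Across a wide range of South African fire-season grasses, this arrangement gives about one to four seconds and separates species.

For your own collection, begin by filming about five samples each of the driest and wettest leaves in both positions. If they flame on touching the silica, make the raised mesh your standard.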